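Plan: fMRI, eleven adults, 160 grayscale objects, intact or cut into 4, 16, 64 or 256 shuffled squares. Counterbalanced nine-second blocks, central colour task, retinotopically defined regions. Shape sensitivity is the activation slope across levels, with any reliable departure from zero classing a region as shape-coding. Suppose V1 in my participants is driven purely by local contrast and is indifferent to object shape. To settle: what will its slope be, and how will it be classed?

Shuffling removes shape, but it also puts unrelated patches side by side, creating sharp luminance edges at the seams. Grids of 2, 4, 8 and 16 squares per side have 2, 6, 14 and 30 internal cut lines, so seam length climbs steeply across levels. Object fragments may also spread into previously blank background.

A V1 driven by local contrast will therefore respond more as scrambling increases. The added edges track the manipulation in every participant, so counterbalancing and the colour task will not remove their effect, and averaging over eleven people will help it reach significance. The rule accepts either sign, so it cannot distinguish this response from shape sensitivity.

The fix is to require greater activation for more intact objects and to use a distortion that better preserves local image statistics, such as diffeomorphic warping, checking contrast energy across levels.

As planned, V1 will have a nonzero slope, positive against number of squares and negative against intactness, and will be wrongly classed as shape-coding.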